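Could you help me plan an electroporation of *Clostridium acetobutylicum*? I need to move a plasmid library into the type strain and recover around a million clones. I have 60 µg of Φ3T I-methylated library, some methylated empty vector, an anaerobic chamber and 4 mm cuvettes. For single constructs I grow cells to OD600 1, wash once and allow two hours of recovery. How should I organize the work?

Your routine may give only thousands of transformants per microgram, so you would run out of DNA. The main change is to harvest in early exponential phase, using roughly five times more culture.

1. Set up overnight serial dilutions in 2×YTG, anaerobically at 37°C. Inoculate 310 mL with 10 mL from one that is still growing vigorously.
2. **Harvest at OD600 0.2–0.25.** For more cells, grow more flasks instead of waiting.
3. Spin in six tubes at 5,000 × g and 4°C for 10 minutes.
4. Wash each pellet with 40 mL, then 15 mL, of ice-cold anaerobic buffer (270 mM sucrose, 5 mM Na₂HPO₄, 5 mM NaH₂PO₄, pH 7.4). Combine into two tubes before the final spin.
5. Resuspend in 1.6 mL altogether and add DMSO to 10%. This supplies two or three pulses. Proceed immediately, or freeze at −80°C and thaw for 20 minutes on ice. Frozen cells reportedly keep eight weeks, which you should confirm.
6. Hold 590 µL of cells with at least 10 µg of methylated DNA in a chilled cuvette on ice for two minutes. Pulse at 2.0 kV, 25 µF and infinite resistance.
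7. Add 1 mL of warm 2×YTG, transfer to 9 mL more and recover at 37°C for at least four hours.
8. Pellet at room temperature, resuspend in 0.5 mL and spread tenfold dilutions on selective clostridial growth medium.

Efficiency is colonies ÷ (µg DNA × fraction of the whole transformation plated). It may reach millions per microgram. If it stays around a thousand, examine harvest density and methylation first. Division during recovery inflates counts, so allow a margin for library coverage.

Support for this procedure is limited, each change's contribution is unknown, and success varies among laboratories. Compare it with your routine using empty vector before committing the library, and test every batch.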